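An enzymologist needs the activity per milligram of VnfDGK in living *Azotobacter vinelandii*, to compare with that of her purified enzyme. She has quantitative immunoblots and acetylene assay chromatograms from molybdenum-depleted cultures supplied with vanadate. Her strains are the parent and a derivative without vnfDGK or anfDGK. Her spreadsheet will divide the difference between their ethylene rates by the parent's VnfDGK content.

Each rate sums the enzymes present:

Parent = Vnf + Anf + Nif(parent).

Mutant = Nif(mutant).

With Anf repressed, their difference is Vnf + Nif(parent) − Nif(mutant), which isolates Vnf only if the Nif terms match. However, the mutant accumulates extra NifDK, possibly carrying FeV-co, and can reach the parental rate. The difference then approaches zero despite active VnfDGK. Ethane cannot separate the terms, because both strains can yield about 0.6%.

Instead, divide a ΔnifDK strain's rate by its own VnfDGK content. Evidence for this compensation is sparse, so check by blotting both original strains for NifDK.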